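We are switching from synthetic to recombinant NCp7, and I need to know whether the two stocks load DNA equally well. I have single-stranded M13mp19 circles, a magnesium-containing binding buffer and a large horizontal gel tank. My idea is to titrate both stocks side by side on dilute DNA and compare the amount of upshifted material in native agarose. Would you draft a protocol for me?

Compare the stocks by how far they move the DNA ahead of the free band. NCp7 packs each circle into a tighter particle that travels faster through agarose. Upward smears and well signal come from those particles aggregating, so your proposed score could favour whichever stock clumps more.

1. Prepare DNA at 1 ng/µL, about 3 µM nucleotides, in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT.
2. Add each stock at 0, 40, 75, 150, 225, 300 and 375 nM, and incubate for 30 minutes at 37 °C. Avoid a large protein excess.
3. Run a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours at room temperature, then stain. I recommend this overnight format, though it has not been tested against others.
4. Plot the fast band's lead over free DNA against protein added, logging smears separately. Repeat smeared reactions with both partners diluted, at one protein per 10 nucleotides.

Treat the stocks as equivalent in this assay if their curves agree within replicate scatter.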